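Even on ice, plasma cells can shed enough antibody to spoil an assay. I've been reading about loading them into nanovials, open particles that each capture one cell's secretions. Antibody crosses the shared liquid and binds other cells' particles, and washing won't remove it, so non-secretors score positive.

The general point I take is that a lasting mark shows that something arrived, without showing where from.

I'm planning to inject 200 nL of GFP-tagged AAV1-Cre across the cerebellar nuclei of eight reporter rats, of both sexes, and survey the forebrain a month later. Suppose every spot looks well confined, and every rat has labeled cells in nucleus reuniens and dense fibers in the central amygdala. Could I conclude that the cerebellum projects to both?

I would be reading origin from arrival too. My vector corresponds to the loose antibody, and any outside neuron it enters to the wrongly marked particle. That neuron's targets would inflate my map. Since all eight rats share an anatomy, their agreement wouldn't help. Nanovial users can add a blocker to the liquid, whereas I must limit the spread and look for it.

So I couldn't conclude that yet. In mice, confined-looking injections can directly infect the parabrachial nucleus, which supplies both regions, probably through flow along the superior cerebellar peduncle. The evidence is thin, and for rats it's only a suspicion. I'll section the whole ipsilateral parabrachial nucleus and compare its nuclear GFP with the core at fixed settings. Transsynaptic cells should be faint, and directly infected ones bright. I'll drop rats with substantial infection, see whether either target varies with trace infection in the rest, and seek retrograde confirmation.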